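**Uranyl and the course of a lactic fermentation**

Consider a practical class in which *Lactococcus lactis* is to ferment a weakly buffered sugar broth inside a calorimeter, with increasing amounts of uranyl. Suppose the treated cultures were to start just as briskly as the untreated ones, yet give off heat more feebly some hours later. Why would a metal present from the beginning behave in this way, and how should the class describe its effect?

This behaviour is established in one strain. As uranyl increases, the second heat-flow maximum shrinks and occurs at a smaller cumulative heat, although initial growth changes little. An exponential rate constant consequently misses most of the response.

The reason is unsettled. The cells may pass into a more vulnerable kind of metabolism, or the acid they produce may make more uranyl available. Either would generate the same curves, so the calorimeter record cannot choose between them. Measurements should therefore be made in the medium for which an answer is wanted.

The effect can be measured without knowing its cause. Follow triplicate treated and vehicle cultures from a common inoculum until their signals approach baseline. Subtract cell-free blanks, integrate heat flow over time, and draw heat flow against that integral. Take the early rate from the initial slope, and take lag from the original time record. Then tabulate each peak's height and cumulative heat beside the control values. Wherever a later change exceeds replicate scatter and the initial slope's prediction, report that phase separately.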